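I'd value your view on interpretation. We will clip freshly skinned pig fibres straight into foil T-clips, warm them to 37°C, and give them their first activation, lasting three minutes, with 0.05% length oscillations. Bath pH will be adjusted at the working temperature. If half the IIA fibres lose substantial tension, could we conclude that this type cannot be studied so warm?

The obvious suspect, a buffer shifting on warming, is covered by your pH adjustment. My concern is that you would be assigning a limit to the tissue after trying just one way of handling it.

When something fails under combined stresses, the conspicuous stress tends to get all the blame. Heat is conspicuous here, but your clips also grip unreinforced ends, and attachment probably influences damage. You might abandon a workable temperature.

So no, you couldn't. Human IIA fibres have the same fragile reputation, yet with fixed ends, a cool first contraction and tiny length changes, only about 5% need excluding at 37°C, close to the figure for slow fibres. Whether pig fibres follow needs checking. Fix both ends with glutaraldehyde and put fresh clips there. Use ATP-regenerating solutions with 1 mM dithiothreitol, activate once at 15°C, relax, reset sarcomere length and warm over 1–2 minutes. Before considering a cooler bath, see how many still lose over 10% of their tension.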